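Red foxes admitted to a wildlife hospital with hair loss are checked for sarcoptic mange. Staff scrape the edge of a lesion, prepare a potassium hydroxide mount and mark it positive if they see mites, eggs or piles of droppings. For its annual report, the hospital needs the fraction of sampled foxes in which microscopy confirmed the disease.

A scraping is made by dragging a blade through skin where mites have been burrowing, laying and hatching. Some mites arrive whole, while others arrive as severed mouthparts, body pieces or legs. Unhatched eggs have complete shells, whereas hatched ones leave hinged halves, single halves, slivers or scraps.

With one slide per fox, the N slides thus fall into three groups. A slides show a whole mite, a whole egg or piled droppings. B slides show only fragments. The rest show nothing. Microscopy can confirm (A + B)/N, but staff who treat fragments as debris obtain A/N. Longer scanning cannot recover B/N, because the criteria exclude it.

It follows that mite fragments and eggshell fragments each need their own box, defined by the shapes above and taught with pictures. Report both fractions. Since slivers and scraps can be artefacts, have a colleague review them and recalculate without the slides that depend on them.

For human scabies, B/(A + B) may approach a third, on limited evidence. For foxes, measure it yourself instead of borrowing that value. Animals with empty slides may still have mange.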